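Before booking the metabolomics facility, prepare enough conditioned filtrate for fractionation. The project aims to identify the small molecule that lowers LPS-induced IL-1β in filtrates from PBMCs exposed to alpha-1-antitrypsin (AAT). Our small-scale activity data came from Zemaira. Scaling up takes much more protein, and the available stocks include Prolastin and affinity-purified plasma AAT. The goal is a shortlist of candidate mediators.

1. Qualify the AAT before pooling or scaling up. Activity follows free Cys232 thiol, which is plentiful in Zemaira after its reducing purification step. Thiol-poor stocks such as Prolastin will probably leave no activity to fractionate. Performance against ATP-triggered release is misleading because oxidized AAT is active there.
2. Buffer-exchange each stock and assay thiols fluorimetrically. Thiols per molecule equal blank-corrected micromolar thiol divided by 77 at 4 mg/ml. Compare with the active lot, as there is no established pass mark.
3. Make trial filtrates using 4 mg/ml AAT, 30 serum-free minutes and a 3 kDa filter. Measure their thiols immediately, then test IL-1β secretion from fresh PBMCs after six hours with 1 µg/ml LPS. The association is thinly documented, so scale up only a lot that works.
4. Submit thiol-poor, oxidized-AAT, untreated-cell and cell-free AAT filtrates too, to help exclude background and carryover.
5. Treat small thiols as unproven candidates. Oxidation also alters methionines, so test causality by selectively blocking Cys232, and by reducing inactive AAT and removing the reductant before retesting.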